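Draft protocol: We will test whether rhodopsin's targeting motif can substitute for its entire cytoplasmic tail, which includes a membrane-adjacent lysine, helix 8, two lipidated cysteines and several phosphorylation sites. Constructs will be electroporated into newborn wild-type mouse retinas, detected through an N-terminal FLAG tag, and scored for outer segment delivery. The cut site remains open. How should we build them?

Comments: Losing the tail's antibody epitopes is harmless, because detection uses FLAG.

More troublesome is asking one deletion to remove just one activity. Structures often serve several, and their combined loss gets assigned to the one under study. A mutation intended to stop the kinase BRAF from pairing also weakens its binding to certain drugs, overstating how much their effects depend on pairing.

Here, removing the whole tail takes away the lysine that probably steadies the last transmembrane helix. The protein then remains in the endoplasmic reticulum (ER), and the motif appears inert. Because export can require lysine and motif together, test the junction before invoking larger elements:

1. Locate the helix's cytoplasmic end and make a bare truncation there.
2. Add the motif alone, the native lysine alone, and both.
3. Replace that lysine with a neutral residue in the combined construct, to separate charge from spacing.
4. Assess ER exit by endoglycosidase H resistance, with PNGase F as the deglycosylated control.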